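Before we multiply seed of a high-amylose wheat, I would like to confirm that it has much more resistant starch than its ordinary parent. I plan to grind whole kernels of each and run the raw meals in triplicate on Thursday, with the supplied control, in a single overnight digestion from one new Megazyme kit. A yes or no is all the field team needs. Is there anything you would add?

Your plan is sufficient. Trouble arises when uncooked wheat wholemeals are compared across pancreatic α-amylase lots, because a lot change can double the reading without disturbing the kit control. Both of your wheats will be digested together from one kit, so they share a lot. Under those conditions high-amylose wheat reads several times above its normal counterpart, even if another lot would give different values. You need no second lot for a yes or no. Note the lot number, run Thursday's assay, and give the field team the answer.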